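A pellet of vesicles from flavivirus-infected cell cultures also contains virus particles, collected by the same spin. Their RNA is read as vesicle cargo unless it is selectively destroyed beforehand, using moderate heat and an RNA-digesting enzyme.

A dissected lymph node similarly brings its capsule along. Bacteria lodged there are counted as having entered the immune tissue, until stained sections show where they lie. Each sample includes more than its name implies.

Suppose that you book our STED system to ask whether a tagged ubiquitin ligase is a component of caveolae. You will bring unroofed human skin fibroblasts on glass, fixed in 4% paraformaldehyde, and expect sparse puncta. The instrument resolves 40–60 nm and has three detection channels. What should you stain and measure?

A caveolar spot also includes more than its name implies. Clathrin coats often sit against caveolae, as the capsule does against the node, and ligase on their edges can be mistaken for a caveolar component. Because you need the membrane's layout intact, follow the staining remedy.

We ask you to label ligase, caveolin1 and clathrin heavy chain together, using Atto647N, Alexa594 and Alexa488 respectively. Randomization and uniform membrane controls cannot replace the third label, since neither reproduces the adjacency. Nor can an overlap figure, as about 20% may come from either a subset partner or a clathrin protein. Score each caveola, noting its distance from clathrin, and regard the ligase as unproven if it appears only where the two structures meet.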